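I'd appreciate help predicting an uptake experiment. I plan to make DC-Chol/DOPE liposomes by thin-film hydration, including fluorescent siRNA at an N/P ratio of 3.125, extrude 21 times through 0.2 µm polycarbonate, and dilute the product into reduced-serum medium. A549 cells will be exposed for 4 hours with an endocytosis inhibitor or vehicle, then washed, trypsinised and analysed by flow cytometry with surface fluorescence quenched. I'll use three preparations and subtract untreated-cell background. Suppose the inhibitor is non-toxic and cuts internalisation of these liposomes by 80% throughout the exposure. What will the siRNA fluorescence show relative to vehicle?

Let's work out what contributes to the signal. Once we have quenched surface fluorescence and subtracted autofluorescence, we are left with labelled siRNA inside the cells. That should track liposome entry unless siRNA has another substantial way in.

We might worry that some remains unbound, since there is no purification step. At an N/P ratio of about three, though, cationic lipid is in excess and most siRNA should be complexed. More importantly, free siRNA is a large polyanion that enters A549 cells very poorly. To move our result from 20% to 40%, inhibitor-resistant uptake of free siRNA would have to supply a quarter of the vehicle signal. A minority fraction entering far less efficiently is unlikely to contribute more than a few percent.

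We could also lose some complexes on the extrusion membrane. That lowers the dose, but equally for inhibitor and vehicle wells drawn from the same preparation. It would matter only if the remaining signal approached background, which is unlikely after four hours with cationic liposomes.

So we should expect background-subtracted mean siRNA fluorescence of roughly 20% of vehicle, an approximately 80% reduction. We should compare mean intensities within each preparation, because the percentage of positive cells may fall much less when each cell still takes up some label.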